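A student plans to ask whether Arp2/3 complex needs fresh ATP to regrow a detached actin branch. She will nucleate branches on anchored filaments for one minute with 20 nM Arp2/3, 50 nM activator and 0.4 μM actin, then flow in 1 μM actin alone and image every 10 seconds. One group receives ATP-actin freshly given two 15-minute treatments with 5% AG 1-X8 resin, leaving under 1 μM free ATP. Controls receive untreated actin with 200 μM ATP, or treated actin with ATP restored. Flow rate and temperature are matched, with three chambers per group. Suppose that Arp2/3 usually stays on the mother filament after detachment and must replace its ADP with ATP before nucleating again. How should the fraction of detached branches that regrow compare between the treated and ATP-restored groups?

I picture a race starting when the branch detaches. The ADP-bound Arp2/3 left on the mother filament can either exchange its nucleotide and recruit actin, or fall off and be washed away. With 200 μM ATP, an emptied site should refill almost immediately. Below 1 μM, that binding step is at least 200 times slower, and the concentration is around or below the complex's roughly micromolar affinity. More complexes should therefore leave before becoming competent, and there is no soluble Arp2/3 to replace them.

My main worry is whether the resin also leaves actin without ATP, so that branches fail for lack of usable monomers. However, actin with its divalent cation binds ATP with roughly nanomolar affinity and releases it slowly, so brief resin treatment mainly removes the free pool. At 1 μM, actin is also about ten times its critical concentration. Even losing half would leave growth of roughly four subunits per second, visible within a minute or so. A loss that large could lower renucleation somewhat, but it is unlikely in freshly treated material, and elongation rates in the same movies would reveal it.

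I also wonder whether residual ATP could hide the requirement. Trace ATP is continuously supplied by the flow, so some complexes may capture it. To erase the difference, though, nearly all would have to stay attached through the much longer wait for ATP. Some residual regrowth seems much likelier than full rescue.

I expect a markedly smaller fraction of detached branches to regrow with treated actin, though not necessarily zero, while restoring ATP should bring regrowth back to about the untreated level. With existing filaments elongating at similar rates across groups, that result would support the conclusion that retained Arp2/3 needs fresh ATP from solution.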